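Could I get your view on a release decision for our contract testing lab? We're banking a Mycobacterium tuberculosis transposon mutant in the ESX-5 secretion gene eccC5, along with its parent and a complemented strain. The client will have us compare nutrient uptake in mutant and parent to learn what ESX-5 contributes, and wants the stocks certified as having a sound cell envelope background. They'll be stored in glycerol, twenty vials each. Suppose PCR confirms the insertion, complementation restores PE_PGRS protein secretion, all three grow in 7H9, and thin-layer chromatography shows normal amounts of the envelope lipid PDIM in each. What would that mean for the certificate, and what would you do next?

Those results would establish the insertion and tie the secretion defect to it. The certificate rests on a further assumption, that normal PDIM means a normal envelope. PDIM is the right first check, since it is readily lost in culture and its loss increases permeability, but it is only one part of the barrier.

What gives me pause is that the mutant grows at all. The ESX-5 core machinery is ordinarily essential in M. tuberculosis, probably because its substrates help nutrients cross the outer membrane. Recovering a disrupted clone could therefore select for a leakier envelope. Your chromatography would exclude the most obvious route, substantial PDIM loss, while leaving changes in other lipids or channel proteins untested. Any such change would directly confound a nutrient uptake comparison.

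Complementation does not settle this, because the complemented strain inherits the mutant's background and could secrete PE_PGRS proteins perfectly well with a leaky envelope. Growth in 7H9 is also just what a suppressor would deliver. The innocent explanation is that the insertion leaves enough EccC5 activity for growth while impairing secretion. That is plausible, particularly near the end of the gene, but nothing listed demonstrates it. Glycerol storage and twenty vials raise no concern, provided each bank comes from one minimally passaged culture.

The complemented strain does offer a useful test. With ESX-5 restored, it should be about as permeable as the parent, so excess dye entry would point to the background. Sequencing would look for the responsible change, or a retained intact gene copy.

Freeze the stocks, but hold the envelope certificate, reporting only the four findings. A compensating envelope change is unproven, though I consider it a substantial risk. Sequence all three genomes from the banked material, and compare ethidium bromide uptake in the complemented strain and parent. Certify, naming the tests performed, only if uptake matches and no plausible suppressor appears.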